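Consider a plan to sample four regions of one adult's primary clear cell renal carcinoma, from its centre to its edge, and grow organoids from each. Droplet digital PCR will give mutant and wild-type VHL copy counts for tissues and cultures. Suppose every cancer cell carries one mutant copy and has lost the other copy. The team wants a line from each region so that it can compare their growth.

The sample from the edge lies beside normal kidney, so the four cultures may begin with different shares of normal epithelium. An apparent regional difference in growth could simply reflect that mixture.

First, consider what feeds each population. Clear cell tumours nearly always need EGF, but they produce organoids in the absence of R-spondin1 and A83-01. Normal kidney organoids lose growth when either is withheld. Giving every region the same rich medium therefore does not make the comparison fair, as it risks promoting whichever normal cells are present. It follows that all four should receive EGF, without R-spondin1 or A83-01, from their first day.

Second, take tumour-rich material within each region and reserve some for DNA, so that each culture has its own reference.

Third, work out what the instrument sees. Let p be the fraction of cells that are cancerous. Each contributes one mutant copy, and every other cell contributes two wild-type copies. The mutant fraction is then v = p / [p + 2(1 − p)] = p / (2 − p). Rearranging gives p = 2v / (1 + v).

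Fourth, measure v after two or three passages, since it remains unproven that the leaner medium keeps normal cells from overrunning a mixture. Divide mutant copies by total copies and convert to p. If a tissue gave v = 0.43, about 60% of its cells would be cancerous. A culture giving the same value would have retained the tumour while still being mixed. One giving v = 0.11 would be only about 20% cancer cells.

Finally, decide region by region. Where v has fallen well below its tissue value, suspect normal overgrowth and, as a first attempt, replate from a purer fragment or pick single organoids for genotyping. Where v has held or risen, take the line into the growth comparison with its estimated p recorded alongside.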